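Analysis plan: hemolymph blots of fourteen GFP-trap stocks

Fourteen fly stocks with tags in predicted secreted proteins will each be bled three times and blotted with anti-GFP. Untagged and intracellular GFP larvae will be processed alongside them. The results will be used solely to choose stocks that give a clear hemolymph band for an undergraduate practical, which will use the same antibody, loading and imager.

A hasty selection could mistake a background band or leaked cell contents for a usable signal. We will therefore require a band of the expected size in all three bleeds, absent from untagged larvae and above leakage, and drop stocks that fail.

A reference panel of known circulating proteins would be needed if blanks were used to judge whether the predictions were true, since real proteins often escape detection. Here visibility under this protocol is itself the property being selected. A blank stock is unsuitable whatever the reason, so ordinary scoring suffices.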